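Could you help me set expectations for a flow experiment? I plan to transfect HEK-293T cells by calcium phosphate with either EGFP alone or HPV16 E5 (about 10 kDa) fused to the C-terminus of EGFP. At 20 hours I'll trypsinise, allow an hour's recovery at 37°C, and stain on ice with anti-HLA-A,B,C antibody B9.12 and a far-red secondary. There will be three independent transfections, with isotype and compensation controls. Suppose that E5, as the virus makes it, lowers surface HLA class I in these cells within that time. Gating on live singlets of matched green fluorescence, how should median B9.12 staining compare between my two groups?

E5 is a small membrane protein that acts in the ER and Golgi, holding back HLA class I on its way to the surface. EGFP is nearly three times its size, so could the tag disable it? It would have to disrupt membrane insertion or partner binding, but EGFP folds separately at the N-terminus and leaves the hydrophobic segments responsible intact. HLA class I also largely survives brief trypsinisation, which both groups share.

Expect lower median B9.12 staining with EGFP-E5 than with EGFP alone at matched green fluorescence. The shift should be partial, staying well above isotype, because some HLA already on the surface will remain at 20 hours.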